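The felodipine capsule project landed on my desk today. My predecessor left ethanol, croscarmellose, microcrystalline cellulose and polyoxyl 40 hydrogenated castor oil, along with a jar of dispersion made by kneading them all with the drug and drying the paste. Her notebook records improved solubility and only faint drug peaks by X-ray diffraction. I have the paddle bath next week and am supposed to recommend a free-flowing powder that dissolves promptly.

It is tempting to approve the jar, but what do I know about its speed? Solubility describes the endpoint, and faint peaks only suggest that little drug is crystalline. Both are compatible with sluggish release. The cellulose was present during drying, which can leave a product either ahead of or behind a plain dry blend.

My lead candidate should keep the cellulose out of the wet stage. I will dissolve 2 g of felodipine and 1 g of the castor oil surfactant in as little ethanol as possible, then knead that with 5 g of croscarmellose. After a day at 40 °C, I will sieve to about 0.3–0.85 mm. Only then will I add dry cellulose, aiming for a Carr's index around 20% or under. That is 100 × (tapped density − bulk density) / tapped density. I should set aside at least 20 g.

I cannot assume this wins. The recipe's evidence stops at ezetimibe, and different labs get different answers. So I need a dry blend, plus a fresh batch of identical composition with the cellulose kneaded in wet and the same sieve cut. Each gets three vessels at 50 rpm in the same medium, with ten minutes as my deciding sample.

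If the wet-cellulose batch trails, I should resist rescuing it with surfactant. That may do nothing, whereas changing the order can release about twice as much early on. Once the route is chosen, I will try 0.5–1.5 g of surfactant and select on early dissolution.

Equal solubility with unequal speed would send me looking for matrix-like aggregates under the electron microscope. I would also compare cellulose crystallinity, 100 × (I22.5 − I18) / I22.5, at those 2θ angles with a copper source. Either would be only suggestive.

My recommendation must note that finer granules, less cellulose, a soluble filler or surfactant-free medium could reorder the candidates.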